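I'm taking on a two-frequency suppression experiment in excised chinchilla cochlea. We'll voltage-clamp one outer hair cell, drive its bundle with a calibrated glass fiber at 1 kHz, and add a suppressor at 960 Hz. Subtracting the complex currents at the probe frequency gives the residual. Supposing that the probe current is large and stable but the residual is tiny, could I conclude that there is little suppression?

A small difference makes me ask whether unlike contributions have been merged, as when an extract of unsynchronized cells hides a signaling increase confined to the stage before division. At the round window, closely spaced tones do mislead. The suppressed cells differ in phase and mostly cancel, so a 4-kHz residual falls about 18 dB below the probe-alone microphonic. A suppressor an octave up, testing its own place, gives one about 8 dB down.

That takes a population spread along a traveling wave. My pipette collects the current of one cell, with no neighbors' currents to subtract from it. The straightforward reading holds: at these settings, the suppressor would have changed this cell's probe response very little. I'll keep the frequencies and report it that way.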